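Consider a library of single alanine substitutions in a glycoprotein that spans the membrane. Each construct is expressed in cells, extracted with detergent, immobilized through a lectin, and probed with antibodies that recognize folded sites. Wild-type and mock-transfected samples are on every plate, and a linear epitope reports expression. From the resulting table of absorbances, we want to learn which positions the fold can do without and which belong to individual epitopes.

An absorbance reflects background plus binding to molecules that were extracted, were captured, and display the epitope under those conditions. The procedure follows from these contributions.

Signal tracks available epitope only in the linear range, so first titrate antibody and lysate using wild type. Subtracting background and scaling then gives percent binding = 100 × (mutant − mock)/(wild type − mock). Scarce protein also lowers signal, so exclude constructs whose linear epitope reads below about 40%. A local change should affect one site, whereas global misfolding should affect them all. Hence, flag mutants when all conformational antibodies, spanning several independent sites, read below 50%.

The crucial contribution remains. Dividing by wild type cancels extraction and capture only if they treat mutant and wild type alike. They might instead enrich a subset of mutant molecules or change epitope exposure. The mechanism is unsettled, but a region can appear largely intact in lysates and widely impaired in cells. Nothing in the absorbance table reveals this.

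It follows that tolerance requires a second measurement on membrane-associated protein. Stain fixed, permeabilized cells for flow cytometry, aiming above five times background, and keep the criterion unchanged. Missed defects can only lie among ELISA passes, so include those, covering conserved and buried positions if you sample.

Two measurements yield three classes: retained in both, impaired in both, and format-dependent. Compare them by mutant and region, replicate to exclude threshold noise, and test disagreements through surface delivery or signaling, remembering that function can fail without misfolding.

Finally, an epitope substitution should act locally. Among unflagged mutants, require under 25% binding for the test antibody and over 75% for noncompeting controls. Consult any structure, because underlying support residues can behave identically.

Neither format is ground truth, and evidence for large gaps is too narrow to supply a conversion factor. ELISA alone establishes only binding after solubilization and capture.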